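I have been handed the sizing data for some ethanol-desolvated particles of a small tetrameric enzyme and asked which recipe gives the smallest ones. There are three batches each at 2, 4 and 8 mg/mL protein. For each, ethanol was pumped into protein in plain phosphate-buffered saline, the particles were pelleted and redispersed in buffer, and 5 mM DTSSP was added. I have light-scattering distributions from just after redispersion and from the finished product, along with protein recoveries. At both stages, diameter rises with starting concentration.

My first thought is to rank the recipes by diameter. Could the crosslinker be misleading me? DTSSP can enlarge particles when it is present as the ethanol goes in, probably by making passing contacts between crowded clusters permanent. If these batches had been made that way, I would try moving it to a later step before choosing a concentration.

But these particles formed in plain saline buffer and met DTSSP only after collection. The trend is already there in the readings taken before fixation, so the crosslinker cannot have caused it. I can treat this as an ordinary concentration series.

I will confirm that all readings used the same buffer and temperature, then look through the distributions for second peaks that might be clumps. Next I will calculate the mean and standard deviation of the finished diameters at each concentration, counting each batch as one replicate. If the gap clearly exceeds the batch scatter and the recovery is adequate, I will recommend 2 mg/mL and leave the fixation step as written.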